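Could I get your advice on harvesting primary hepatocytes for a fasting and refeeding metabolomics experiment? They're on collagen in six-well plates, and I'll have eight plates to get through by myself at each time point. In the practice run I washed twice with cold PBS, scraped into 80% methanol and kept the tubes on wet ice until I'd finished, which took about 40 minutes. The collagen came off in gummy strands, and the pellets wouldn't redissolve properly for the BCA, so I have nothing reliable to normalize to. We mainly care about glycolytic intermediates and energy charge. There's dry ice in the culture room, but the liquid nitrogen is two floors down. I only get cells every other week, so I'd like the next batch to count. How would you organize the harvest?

I'd quench every plate on dry ice first, extract without scraping, and normalize to sister wells. The 40 minutes on wet ice matters more than the collagen, because ATP and glycolytic intermediates turn over in seconds, and methanol alone may leave some enzyme activity.

Take one plate from the incubator at a time. Aspirate, rinse once for a few seconds with warm 0.9% saline, and aspirate thoroughly. Cold washes disturb the cells, and phosphate interferes with LC-MS. Immediately add 800 µL per well of 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid, prechilled to minus 20 °C and containing labeled standards. The acid helps stop the enzymes that degrade ATP. Set the plate on a metal block in dry ice. You won't need liquid nitrogen. Stagger refeeding by three minutes per plate and harvest in the same order, alternating conditions.

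Once all are quenched, move two plates at a time to wet ice for five to ten minutes, rocking occasionally. Pipette off the extract, leaving the collagen behind, and neutralize with about 70 µL of 15% ammonium bicarbonate. Spin at 16,000 g for ten minutes at 4 °C, store the supernatants at minus 80 °C, and run them within a day or two. If your platform requires 80% methanol, add it at dry ice temperature and extract for 20 minutes at minus 80 °C.

I'd drop the BCA, since collagen contributes protein even when the pellet dissolves. Instead, count Hoechst-stained nuclei in identically treated wells on a separate plate, so they escape freezing, or use a DNA assay. Photograph the extraction wells beforehand to catch uneven attachment. Energy charge is a ratio, so it survives even if normalization fails.

Before the cells arrive, rehearse on collagen-only plates with an ATP spike to check timing, recovery and neutralization. Healthy fed cells should give an energy charge around 0.8 to 0.9, and lower values with high AMP suggest slow quenching or stressed cells.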